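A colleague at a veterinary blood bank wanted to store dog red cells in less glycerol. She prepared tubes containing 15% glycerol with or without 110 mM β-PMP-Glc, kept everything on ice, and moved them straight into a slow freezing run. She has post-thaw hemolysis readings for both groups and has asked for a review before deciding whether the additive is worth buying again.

The cells never met the glucoside while warm. In human red cells, cold or skipped preincubation makes this ice recrystallization inhibitor harmful, leaving integrity 10–20 percentage points below glycerol alone, whereas 5–10 minutes at room temperature gives a similar gain. Her readings could therefore condemn a useful additive. The evidence is narrow, so she should find the window for dog cells by freezing after 0, 5, 10 and 30 minutes, warm and cold, each with its own glycerol control. She should titrate too, since halving the dose can also turn protection into damage.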